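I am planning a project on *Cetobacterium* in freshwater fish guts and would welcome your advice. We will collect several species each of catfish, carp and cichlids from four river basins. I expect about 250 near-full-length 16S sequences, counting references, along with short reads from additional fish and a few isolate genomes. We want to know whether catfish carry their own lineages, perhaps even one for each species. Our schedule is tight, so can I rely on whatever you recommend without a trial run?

You can adopt the reporting rule now: claim only clades that three tree methods agree on. You cannot assume the amount of disagreement. In large *Endozoicomonas* 16S datasets, likelihood, parsimony and Bayesian trees differ pairwise in about two-thirds of their splits, so a single tree overstates the evidence, although several host-specific clades survive. This is not established for *Cetobacterium*, but the analysis itself supplies your check.

First, compare the 16S copies within each isolate genome. If they diverge, try using their diagnostic differences to type all new and reference sequences. Keep the dominant type and record the losses for each fish host. This could prevent grouping by copy, but its benefit is unproven even in *Endozoicomonas*, where the tree stays largely unresolved.

Second, realign, including references from other hosts and outgroups suited to your genus. References of 1,400 bases or more and MAFFT Q-INS-i are workable.

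Third, run all three methods on that alignment. Use GTR with gamma rates for likelihood and 1,000 bootstraps for likelihood and parsimony, and confirm Bayesian convergence.

Fourth, calculate the relative Robinson-Foulds distance for each pair, meaning the fraction of splits they do not share. Then make a strict consensus, which drops every clade missing from any tree.

Fifth, remove other copy types from the short reads and classify them with a naive Bayesian classifier at 80% confidence. Reads left unassigned may belong to other lineages or carry too little information, so do not assume a fish has only the assigned clade.

These are standard tools and need no separate pilot. Only your data can show whether any catfish clade survives, and agreement with genome trees is not established. Do not count on 16S for specificity to individual fish species. If it fails there, try genomes first.

Go ahead, and report as catfish-specific only surviving clades that come solely from catfish of several species and basins. Describe those that collapse as unresolved.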